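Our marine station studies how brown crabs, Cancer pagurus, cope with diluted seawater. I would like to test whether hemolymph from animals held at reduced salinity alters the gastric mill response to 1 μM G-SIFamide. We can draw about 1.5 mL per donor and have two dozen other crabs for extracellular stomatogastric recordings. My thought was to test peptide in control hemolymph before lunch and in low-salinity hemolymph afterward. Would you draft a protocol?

The most important change is to give each ganglion just one application of peptide in hemolymph. In the related Cancer borealis, this treatment leaves gastric mill activation deeply depressed through hours of washing. Your afternoon response could therefore collapse and be blamed on salinity. The peptide would still quicken the pyloric rhythm, making the preparation appear recovered.

1. Allocate ganglia at random to control or low-salinity donors.
2. Desheath each ganglion and surround it with a petroleum jelly well holding 300–500 μL, since your draws are too small to superfuse. Exchange the contents three times at each solution change. Still wells can warm by a few degrees, so treat saline controls the same way.
3. Cut the descending inputs and wait 30 minutes.
4. Record for 15 minutes in saline and 15 minutes in saline with 1 μM peptide. In C. borealis, this dose rarely triggers the rhythm and does not detectably desensitize it. Reserve any 10 μM test for other ganglia.
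5. Superfuse with saline for 60–90 minutes.
6. Apply the assigned hemolymph, fresh and chilled, for 15 minutes. Then go straight to the same hemolymph with newly added 1 μM peptide for another 15.
7. Skip the first minute and grade four 200-second stretches as rhythmic, irregular, or nonrhythmic. Use inferior cardiac bursts of one second or more, with pyloric interruptions and coordinated gastric neuron firing. Strict alternation of the lateral and dorsal gastric neurons is unnecessary.
8. Compare rhythmic fractions and long burst counts between donor groups, with the ganglion as the replicate.

I cannot say whether brown crabs desensitize in the same way. To find out, wash a few preparations afterward and repeat the identical treatment, keeping those repeats out of the salinity analysis. Consider pairing in future only if your strongest treatment gives the same gastric mill response twice.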